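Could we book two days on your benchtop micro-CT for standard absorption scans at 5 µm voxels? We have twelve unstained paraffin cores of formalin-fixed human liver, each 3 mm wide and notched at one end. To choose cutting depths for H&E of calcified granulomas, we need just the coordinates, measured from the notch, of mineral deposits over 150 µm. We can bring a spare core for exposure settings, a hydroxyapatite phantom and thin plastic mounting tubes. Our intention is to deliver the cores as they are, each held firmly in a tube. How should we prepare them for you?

Unstained liver in paraffin gives very little absorption contrast, because wax has replaced the water and the two materials attenuate X-rays similarly. That would matter if you needed granuloma outlines or fibrous capsules. But ordinary absorption micro-CT works so well on bone because calcium mineral attenuates far more strongly than its organic surroundings, and the same holds for a calcified deposit in wax. You only need the mineral, so dewaxing or staining would add handling, and a stain could make the deposits harder to distinguish.

I next wonder about scale. A 150 µm deposit spans thirty voxels, so even if the true resolution is several times worse than the voxel size, its position will be clear. A 3 mm core is only 600 voxels across, leaving room for a thin tube within a typical detector's field. Dense deposits may cause some beam hardening, but that would chiefly affect density measurements and should barely shift their centers. For the same reason, I don't need the phantom to calibrate anything.

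The coordinates are useful only if the notch appears in the same volume. Although wax is hard to tell from tissue, it is readily distinguished from air, so the notch should be visible inside the tube. It also gives you a physical landmark that travels with the specimen to the microtome, which makes the orientation in our scanner unimportant.

That leaves movement, since wax is softer than bone and the reconstruction assumes a rigid object. A benchtop cabinet normally stays well below paraffin's melting range, and these small cores will be firmly supported, so I see little reason to expect creep or wobble. Nor should the dose from a routine scan affect H&E morphology in fixed, embedded tissue. The spare lets us set the exposure, and twelve scans of such a high-contrast target are a reasonable load for two days.

Please bring the cores exactly as you propose, unstained and held firmly in their tubes, along with the spare. They need no further preparation.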